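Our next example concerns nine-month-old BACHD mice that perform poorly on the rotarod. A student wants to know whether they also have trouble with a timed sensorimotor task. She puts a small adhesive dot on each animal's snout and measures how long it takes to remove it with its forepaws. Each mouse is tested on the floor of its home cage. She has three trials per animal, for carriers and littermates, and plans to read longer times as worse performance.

Before accepting that reading, ask whether losing control could ever stop the clock sooner. On a pole or a raised beam, it might. BACHD mice from 2 to 12 months can finish those tasks ahead of controls despite their rotarod deficits, and young N171-82Q mice can do so on the pole. Sliding, weak braking and urgency to leave a height are the suspected reasons, although none has been tested. Findings also vary among laboratories, so on those tasks you would predict by model and age, try out your own apparatus, and count errors beside the times.

These mice, however, are standing on the cage floor. They have no height to escape and no descent to brake, and fumbling simply leaves the dot in place for longer. The student's reading is the right one.

She should go ahead as planned. She averages the three trials to get one value per mouse, compares the genotypes with an ordinary two-sided test, and reports the difference with its confidence interval. If the carriers take longer, they are worse at this task.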